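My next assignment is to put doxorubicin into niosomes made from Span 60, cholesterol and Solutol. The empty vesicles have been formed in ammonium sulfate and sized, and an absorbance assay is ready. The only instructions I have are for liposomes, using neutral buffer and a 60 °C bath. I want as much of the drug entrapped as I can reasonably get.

I should load these at room temperature. Doxorubicin crosses this membrane without heating, and the bath would probably deplete the gradient that holds it inside. I will exchange into 0.1 M Tris, pH 9.0, promptly add drug at about a tenth of the membrane mass, and allow an hour away from light. That buffer should give around twice the entrapment of PBS, though some uptake will occur even in a control with Tris on both sides. Because the supporting data are sparse, I will heat one spare aliquot to check my choice.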